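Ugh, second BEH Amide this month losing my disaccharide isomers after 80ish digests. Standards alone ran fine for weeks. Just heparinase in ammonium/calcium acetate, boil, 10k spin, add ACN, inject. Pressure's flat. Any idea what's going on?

My best bet is calcium from the digest buffer accumulating on the column, since your prep has no EDTA. Calcium passes straight through a 10k filter, is absent from your standards, and binds sulfated sugars, so it could spoil the separation without raising pressure. Both columns may be recoverable.

From now on, add EDTA to 2.5 mM (5.3 µL of 50 mM per 100 µL), or more if needed to exceed the calcium and magnesium from buffer and sample. Add it just before boiling, because the enzymes use calcium, and treat standards and blanks alike. The mechanism isn't certain, so confirm that resolution holds past your usual 80 digests. If EDTA suppresses signal, divert its peak to waste or use a smaller excess.

To narrow it down, inject neat standards on the failing column with fresh mobile phase. If they look bad too, something has built up or damaged it. If they look fine, go to the second cause.

1. Calcium or salt buildup is likeliest, especially if the most sulfated peaks suffer most. Disconnect the MS and wash at low flow with 50% acetonitrile, then 30 to 50 column volumes of mostly aqueous 100 to 200 mM ammonium formate. Rinse out the salt before returning to high acetonitrile, and re-equilibrate thoroughly. Recovery supports this diagnosis. Alongside the EDTA, cut calcium to 0.1 to 1 mM, confirm digestion still finishes, and end each gradient with a few minutes at 50 to 60% aqueous.

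2. The injection may contain too much salt or water, which becomes more obvious as a column ages. Inject a quarter of the volume at your starting acetonitrile percentage. If the isomers return, keep injections small and reduce the digest buffer to 20 to 50 mM.

3. Glycerol, filter additives or small peptides may be getting through. Use regenerated cellulose filters, since polyethersulfone and polypropylene ones can shed polymers. Prerinse them twice and check the enzyme formulation. Also spin again after adding acetonitrile, since anything precipitating at that point currently goes onto the column.

If washing only partly helps, try an offline citrate or EDTA wash on the older column, flushing with water before and after. If EDTA and calcium reduction aren't enough, pass digests through ammonium-form cation exchange resin before adding EDTA, checking trisulfated recovery. If nothing restores resolution, check mobile phase pH and temperature, since hot, alkaline running shortens column life.

Before starting a third column, fit a guard and track your closest isomer pair every ten digests, so you can wash at the first slip.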